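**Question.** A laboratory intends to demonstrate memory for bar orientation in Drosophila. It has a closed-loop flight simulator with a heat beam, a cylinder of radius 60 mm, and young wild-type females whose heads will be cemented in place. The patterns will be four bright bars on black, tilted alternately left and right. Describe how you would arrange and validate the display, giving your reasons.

**Model answer.** Immobilizing the head hands the experimenter a choice that the animal normally makes, namely how high on the retina an object appears. That choice can affect whether the object is remembered even when it hardly affects whether it is distinguished. The mechanism is unknown, and picking the region of sharpest vision is no safeguard.

In this experiment, the choice is made by the height of the tilted bars and the pitch of the head. On black, an eye-level or lower display risks understating memory. Because discrimination and heat avoidance can survive, the laboratory might trust its apparatus and wrongly decide that the flies cannot retain orientation.

I would start with the bars centered 20° above the eye's equator, which is 60 × tan 20°, or about 22 mm, above the eye. I would level each head under a scaled eyepiece with the clamp oriented as in the rig. Evidence for this optimum is weaker for orientation than for color, so I would pilot −20° to +30° in 10° steps, using separate flies. I would compare their heat-off preference indices with a Kruskal-Wallis test, select the position by that index, and confirm it in a new group.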